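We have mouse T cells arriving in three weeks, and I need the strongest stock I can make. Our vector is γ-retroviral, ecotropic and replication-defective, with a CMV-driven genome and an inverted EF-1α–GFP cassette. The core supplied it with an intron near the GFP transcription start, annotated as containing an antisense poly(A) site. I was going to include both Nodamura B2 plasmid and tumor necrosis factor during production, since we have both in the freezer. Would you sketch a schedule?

Make the stock without B2, and test tumor necrosis factor separately. Your insert ends the antisense transcript early, so the double-stranded RNA that B2 counters should scarcely form. Expect B2 to cost you titer, which could also hide a gain from the cytokine if you added them together.

In week one, prepare a baseline from transfer, packaging and envelope plasmids. Pair it with a prep receiving 10 ng/mL tumor necrosis factor, which can help with a CMV-driven genome. Neither additive has been widely tested here, so include a B2-only arm to check the loss. Equalize DNA with empty plasmid and make at least three independent sets. Keep dark producer plates, as the insert should silence their GFP.

In week two, titer on mouse cells at below 20% positivity, using TU/mL = positive fraction × seeded cells ÷ supernatant mL.

In week three, scale up the best condition. If all are weak, check for splice sites bordering the packaging signal. Switching to VSV-G could add another problem by letting spliced progeny re-enter the producers.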